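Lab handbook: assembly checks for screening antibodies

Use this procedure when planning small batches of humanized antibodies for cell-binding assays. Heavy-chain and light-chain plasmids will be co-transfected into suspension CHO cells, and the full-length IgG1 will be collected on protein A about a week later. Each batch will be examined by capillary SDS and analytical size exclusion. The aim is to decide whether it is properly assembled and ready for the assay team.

1. **Confirm the format on the request.** Some humanized heavy chains are secreted from transient CHO cultures as disulfide-linked homodimers. In co-expressed Fab, both dimer and product weigh about 50 kDa, so non-reduced intact LC-MS is required. These batches are full-length IgG, for which ordinary sizing separates the two.

2. **Run non-reduced capillary SDS with an IgG standard.** Keeping the disulfides intact lets complete antibody run near 150 kDa, well clear of a heavy-chain pair at about 100 kDa.

3. **Integrate all the peaks.** Count any 100 kDa material as an impurity. It could be homodimer or IgG that has lost both light chains, and neither is the requested product.

4. **Run a reduced aliquot.** Peaks near 50 and 25 kDa confirm the expected heavy and light chains, while extra peaks can reveal clipping.

5. **Inspect the size-exclusion trace.** This catches noncovalent aggregates that SDS would disperse.

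6. **Release batches that meet the usual purity limits.** These measurements answer the assembly question, so send passing material directly to the assay team.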